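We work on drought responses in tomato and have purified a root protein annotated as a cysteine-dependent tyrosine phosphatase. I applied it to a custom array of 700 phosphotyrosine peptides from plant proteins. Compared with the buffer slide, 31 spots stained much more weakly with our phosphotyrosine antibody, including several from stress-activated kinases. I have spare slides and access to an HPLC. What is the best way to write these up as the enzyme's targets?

At present you can report 31 candidate substrates with reduced antibody signal. Your protein could be sitting on those kinase peptides and shielding them from the antibody with every phosphate still in place. Something that copurified could also be modifying them. Using the spare slides for plain repeats would reproduce either effect.

Spend them first on a three-way comparison of buffer, active protein and the same concentration of a catalytic mutant. Express each well-stained spot's loss as 1 − (treated signal / buffer signal). Be prepared for the mutant to give the longer hit list. A spot that fades with both proteins needs further work, because replacing the catalytic cysteine can create a substrate trap.

Then check that signal is preserved by 100 µM orthovanadate and, on a separate slide, by 600 µM soluble phosphopeptide. Protection implicates an active site, although it cannot distinguish binding from hydrolysis.

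To find out whether protein lingers, probe a treated array with an antibody to the tomato enzyme. Also take a treated and a buffer array through 6 M urea for 20 minutes, 3 M urea for 20 minutes and water rinses, and only then stain for phosphotyrosine. Shielded spots should brighten again, while chemically altered ones should stay weak.

Your HPLC will supply the strongest evidence. Order the best hits as free peptides, with a randomly selected non-hit and a known substrate. Quench reactions at a series of times with 1% trifluoroacetic acid and quantify both forms of each peptide. Real hits will accumulate product, and the non-hit should stay unchanged.

Finally, collect initial rates at concentrations bracketing KM, fit v = kcat[E][S]/(KM + [S]), and set kcat/KM beside values for related phosphatases. If your best peptide is sluggish, the annotation may be misleading. See whether structurally similar enzymes act on phosphorylated metabolites or other non-protein substrates, and test those.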